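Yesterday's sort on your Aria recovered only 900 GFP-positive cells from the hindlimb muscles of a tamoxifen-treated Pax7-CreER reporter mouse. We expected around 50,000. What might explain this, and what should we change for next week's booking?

The likeliest cause is that the digest released too few satellite cells, followed by poor tamoxifen induction, then gating or sorter losses. Yesterday's files and sort report should help separate these. Few viable cells overall suggests the prep, while a GFP population outside the gates suggests the settings. If the report shows far more than 900 sorted, suspect drop delay, stream aim or losses after collection.

For the prep, mince to a slurry and digest in collagenase II at about 700 to 800 U/ml for 60 to 90 minutes, shaking at 37°C. Wash, then give it 30 minutes with collagenase II and dispase at roughly 100 and 1 U/ml. Pass it through a 20-gauge needle ten times to free cells from the fibres, filter at 40 µm, and pellet at 500 g.

To test induction, stain an aliquot for VCAM1, excluding CD31, CD45 and Sca1. Plenty of satellite cells without GFP means a labelling problem, while few of either points back to the digest. Confirm both alleles now, and start tamoxifen promptly if next week's mouse still needs it. Five daily doses at 75 to 100 mg/kg is usual, ideally with several days' wait afterwards.

If labelling stays poor after full dosing, consider the reporter, since some randomly inserted ones are silent in certain cell types or recombine poorly in adults. This varies by line and may not apply to satellite cells, so check by comparing the same driver and dosing with a ROSA26 reporter, if yours isn't one already.

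At the booking, bring cells from a reporter-negative mouse, single-stain controls and a viability dye. We should check the drop delay and stream aim, use the 100 µm nozzle, and backgate from GFP, because satellite cells are small and easily discarded with debris. Plotting GFP against PE helps separate dim positives from autofluorescence. Collect into serum-coated tubes containing medium so the cells don't stick.

Bring enough antibody for the whole sample, so that if GFP fails again we can sort on surface markers, provided you don't specifically need recombined cells.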